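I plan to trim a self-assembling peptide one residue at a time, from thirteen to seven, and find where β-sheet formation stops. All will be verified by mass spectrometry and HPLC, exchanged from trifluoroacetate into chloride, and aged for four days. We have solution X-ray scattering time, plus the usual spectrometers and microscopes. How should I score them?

Leftover trifluoroacetate is the usual worry, but your exchange deals with it. Think instead about applying one criterion to a family of relatives: a marker established on one member may be blind to another. An antibody against one fly species' germ cell protein misses its sister species' version, making occupied regions of hybrid ovaries appear vacant.

The 4.8 Å strand reflection could fail you likewise, placing the cutoff at too long a peptide.

Short peptides can form β-sheet fibrils without that reflection, perhaps through oblique packing. Score them by a strong, narrow infrared band near 1620 cm⁻¹ in D₂O, together with fibrils in cryo-electron micrographs. Match concentration, acidity and age across methods. Use wide-angle scattering to describe packing, and if confirmed sheets show a 6 Å peak instead, tentatively assign it to stacking, although textbooks quote 8–12 Å.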